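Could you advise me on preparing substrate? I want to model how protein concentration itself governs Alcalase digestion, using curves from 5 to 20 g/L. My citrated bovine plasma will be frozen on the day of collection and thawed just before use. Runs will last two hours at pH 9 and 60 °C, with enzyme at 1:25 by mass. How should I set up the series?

Spoilage is what people usually fear with plasma, but prompt freezing takes care of that. I would look at your using an unpurified stock to set one variable. Everything else in it changes in step, and some of those things may impede the reaction. Vaccine analysts meet this when a preservative enters their antibody assay and bends its response curve, possibly by damaging the reagents.

For you, plasma's small solutes would bend the curves. Measured hydrolysis would fall as loading rose, and your model would acquire a substrate inhibition term that the protein had not earned.

You cannot anchor the fit on 5 g/L either, since that run is already about a third low. Dialyse the stock cold against distilled water, with a cutoff near 14 kDa, until the water stays around 1 µS/cm. Assay protein again before working out dilutions and enzyme additions. Run some untreated plasma at both extremes for comparison, but fit the dialysed curves, which should all finish near 19% hydrolysis.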